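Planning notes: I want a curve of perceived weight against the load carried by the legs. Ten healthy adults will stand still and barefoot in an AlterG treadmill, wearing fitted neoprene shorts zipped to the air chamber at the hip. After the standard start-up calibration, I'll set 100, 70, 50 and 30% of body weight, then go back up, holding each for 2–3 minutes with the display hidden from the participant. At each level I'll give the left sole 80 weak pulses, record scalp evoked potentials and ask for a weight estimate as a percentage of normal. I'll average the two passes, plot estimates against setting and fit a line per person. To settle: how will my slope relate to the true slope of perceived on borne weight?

The obvious reading is that the setting equals the load borne, so my slope is the true one. But the AlterG sets chamber pressure from a start-up calibration, and I never measure the resulting load. The inflated chamber and shorts can give some lift even at 100%, while the lightest settings tend to leave more weight on the feet than displayed. If the real range were, for illustration, 95 to 35%, I would spread 60 points of load over 70 and lose about 14% of the slope. Averaging passes cannot remove that. My slope will probably be too shallow, so I'll measure force underfoot at each level and fit against that.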